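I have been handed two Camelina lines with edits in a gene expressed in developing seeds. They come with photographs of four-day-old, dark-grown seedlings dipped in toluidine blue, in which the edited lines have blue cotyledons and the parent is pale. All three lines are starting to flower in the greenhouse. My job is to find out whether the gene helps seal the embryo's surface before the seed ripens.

These photographs cannot date the defect, since a barrier that worked inside the seed can fail after germination. I need to stain dissected, uninjured embryos that have reached full size but have not dried. Younger ones could mislead me: normal Arabidopsis embryos only start excluding dye around mid torpedo, well after their cuticle looks continuous. I cannot assume Camelina's timing, so I will first stain parental embryos of increasing age, then compare stage-matched lines once the parent stays pale. Blue edited embryos would support an embryonic defect, while pale ones would point to later failure.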